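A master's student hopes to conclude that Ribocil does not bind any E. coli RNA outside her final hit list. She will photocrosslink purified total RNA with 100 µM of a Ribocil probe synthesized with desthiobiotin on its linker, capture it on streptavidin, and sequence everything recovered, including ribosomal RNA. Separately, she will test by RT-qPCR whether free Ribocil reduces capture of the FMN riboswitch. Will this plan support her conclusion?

RNA recovered in a photoaffinity pulldown includes both what the ligand binds and what the rest of the probe captures. With desthiobiotin preinstalled, the second share can be substantial.

**1. Would successful competition validate her hit list?**

No. Free Ribocil reduces riboswitch recovery about equally whether the tag is attached before or after crosslinking, although the pretagged probe is less selective. To see background, she must pull down with the probe, its ligand-free version and DMSO at her working dose, then assay the riboswitch and two unrelated transcripts by RT-qPCR. If the ligand-free version matches the probe on unrelated RNA, well above DMSO, that capture is independent of Ribocil. If it stays near DMSO, those transcripts show no sign of the problem.

**2. Would absence from the list show that an RNA is not bound?**

No. At her dose, without rRNA depletion, a pretagged probe sequenced against its own ligand-free control can miss a target that an alkyne probe finds. Background and low read coverage are both possible explanations. Her plan cannot support the claim that nothing else binds.

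**3. What should she do instead?**

She should use a diazirine-alkyne probe beside a matched ligand-free control at the same concentration. Each is incubated with 5–10 µg of refolded RNA for 30 minutes at 37 °C in darkness, irradiated at 365 nm for 15 minutes and ethanol-precipitated. She then clicks for one hour at 37 °C with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM sodium ascorbate. A second precipitation, streptavidin capture and sequencing follow.

Taken together, these steps give two- to threefold better selectivity by RT-qPCR, with some background remaining. She should adopt them all, report the RNAs enriched over the ligand-free control as candidate targets, and drop the claim that her list is exhaustive.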